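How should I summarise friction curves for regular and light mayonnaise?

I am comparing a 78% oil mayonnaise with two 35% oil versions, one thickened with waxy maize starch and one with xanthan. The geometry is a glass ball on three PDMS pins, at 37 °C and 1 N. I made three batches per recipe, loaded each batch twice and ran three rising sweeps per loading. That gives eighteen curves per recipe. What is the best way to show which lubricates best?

Turn those eighteen curves into three means per recipe, one for each sweep number, and be sure to retain the first.

The usual habit is to delete sweep 1 as running-in and merge the others. But mayonnaise changes while you measure it, and friction can drop proportionally more in starch- or gum-thickened versions. A clear full-fat advantage may be almost gone by sweep 2, so deletion flatters the light recipes, and merging everything blurs the contrast. Full-fat droplets may form an oil film straight away while thickened emulsions must break down first, although that explanation is unconfirmed.

1. Confirm that all loadings had identical timing, temperature and sweeps, such as a five-minute rest before each logarithmic ramp.

2. At every speed, add the six sweep 1 values and divide by six. Get their standard deviation, then repeat for sweeps 2 and 3. For tests between recipes, your independent units are the three batches.

3. Draw three panels against log speed, running from nearly intact to most worked, with all recipes in each.

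4. Compare recipes inside each panel. Find your boundary peak, often below 1 mm/s, where they may separate most. Expect less separation near the minimum and at high speeds, where viscosity matters.

5. Report the fractional fall at the peak, (μ₁ − μ₃)/μ₁, calculated per loading and compared between recipes.

6. Separate sample change from pin change, ideally using one pin set per batch, cleaned between loadings. If the second loading starts high again, the fall is not permanent wear. Recipe-dependent falls also implicate the sample, though running-in may contribute. A fall seen only on new pins suggests conditioning, which would justify exclusion.

Merge sweeps only if they coincide within replicate scatter for all three recipes. If you later add panel scores, correlate them by speed and sweep, and validate the best correlations on new products.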